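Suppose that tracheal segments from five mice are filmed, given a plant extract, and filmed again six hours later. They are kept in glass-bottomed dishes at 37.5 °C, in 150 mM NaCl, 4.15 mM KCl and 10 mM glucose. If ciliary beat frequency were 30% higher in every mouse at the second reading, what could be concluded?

The design lets two things happen between readings: a treatment is applied, and the specimen ages. Whatever a specimen does spontaneously is then credited to the treatment, and can repeat in every replicate just as a true effect would.

In this case the spontaneous change is upward, a fact known from observation and not yet explained. An inert extract could give the entire result, so no stimulation has been shown.

The three-ingredient bath is adequate, sustaining frequency for twelve hours with no added calcium, magnesium or buffer. However, untreated tissue speeds up in it by roughly a third, and slows if the glucose is withheld. Keep the bath, divide each trachea, and give one piece extract and the other vehicle. Film both at six hours, and credit the extract only with the difference between them.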